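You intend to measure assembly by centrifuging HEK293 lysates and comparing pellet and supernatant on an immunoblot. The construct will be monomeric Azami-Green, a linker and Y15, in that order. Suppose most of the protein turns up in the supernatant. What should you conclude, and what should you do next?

**Interpretation.** Solubility alone cannot establish failure. Ending on Y15 weakens assembly, but even properly tagged monomeric Azami-Green stays about two-thirds soluble and looks diffuse while clustered. The tetrameric version mostly pellets, because cargo oligomerization governs the formation of large assemblies.

**Action.** Shift Y15 to the N-terminus, or add HA directly after it. Image intact cells and compare their fluorescence anisotropy with that of untagged controls. Supply a tagged tetrameric scaffold if you need visible granules. Treat reduced anisotropy as evidence of clusters, even with a small pellet.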